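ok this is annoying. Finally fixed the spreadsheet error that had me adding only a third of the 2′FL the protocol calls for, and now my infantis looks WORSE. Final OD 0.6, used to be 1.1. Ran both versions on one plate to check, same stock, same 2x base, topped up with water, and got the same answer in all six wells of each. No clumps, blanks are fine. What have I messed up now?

Probably nothing. B. infantis yield can peak and then fall as 2′FL rises. If your protocol uses 2%, your accidental 0.67% may have been near the optimum.

Run 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% in biological triplicate, with no-sugar and lactose controls. Record curves for 72 hours, since OD can rise again or fall after a plateau. Work near the best dose and report each OD with its concentration. Meanwhile, use the lower dose and record the deviation.

Why yield falls is uncertain, so check the stock too:

1. It may contain acid or residual solvent. Measure the starting pH of both complete media, and adjust and refilter the stock if they differ. If it also suppresses growth on 1% lactose, try another lot.
2. It may be stronger than you think, so check the original weighing.
3. It may add oxygen, especially if only your water was reduced. Reduce the complete medium overnight.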